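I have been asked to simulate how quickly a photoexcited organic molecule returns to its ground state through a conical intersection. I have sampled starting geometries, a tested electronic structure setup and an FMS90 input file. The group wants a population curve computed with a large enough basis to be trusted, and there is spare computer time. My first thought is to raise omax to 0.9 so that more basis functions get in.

That would backfire, because FMS90 uses omax twice. A child must overlap its parent by more than omax at the spawning point, and then, after back-propagation, overlap each existing function by less than omax. Loosening one test tightens the other. At 0.9 I could lose useful children to the first test, and at 0.1 to the second. Either loss can make the decay artificially slow, so raising this number does not converge the basis. I will use 0.5 and check stability at 0.4 and 0.6 with identical initial conditions.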